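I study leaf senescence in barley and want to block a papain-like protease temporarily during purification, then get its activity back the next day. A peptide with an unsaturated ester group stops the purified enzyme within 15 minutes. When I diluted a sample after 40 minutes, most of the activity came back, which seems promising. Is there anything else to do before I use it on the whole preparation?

Repeat the dilution after 12 hours of contact, alongside a 1-hour sample. Your ester may stop the enzyme quickly yet need hours to attach permanently, so early recovery cannot promise activity tomorrow.

Incubate 100 nM protease with 500 nM inhibitor, then dilute 100-fold into substrate at about five times Km. Divide each final rate by that of an equally aged vehicle control, since proteases also decay unaided. Proceed only if recovery stays substantial and stable, extending the test to cover your full purification. If it falls towards zero, suspect slow irreversible inactivation.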